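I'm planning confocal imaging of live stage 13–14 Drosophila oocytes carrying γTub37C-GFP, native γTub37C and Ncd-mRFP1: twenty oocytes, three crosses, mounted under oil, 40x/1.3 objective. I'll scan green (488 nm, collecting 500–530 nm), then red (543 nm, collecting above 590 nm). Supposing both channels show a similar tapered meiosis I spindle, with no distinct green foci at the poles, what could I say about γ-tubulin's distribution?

A mature oocyte is normally held in meiosis I until passage through the oviduct hydrates and activates it. Dissected directly into oil, it avoids the swelling that hypotonic buffer could cause, and halocarbon oil admits oxygen while limiting drying. Prolonged waiting or compression could still disturb it, but activation would lead to spindle elongation and progression into meiosis II. A single tapered spindle in promptly imaged oocytes is good evidence that the intended state has survived.

During the green scan, Ncd-mRFP1 also receives 488 nm light, raising the possibility that the matching shapes reflect bleed-through. However, mRFP1 absorbs weakly there and emits mainly near 607 nm, far above the 500–530 nm window. Any green emission from immature chromophore should be slight, and would matter only if the GFP signal were barely detectable. Sequential scanning with these bands makes this an unlikely explanation, which a red-only oocyte at the same settings can readily confirm.

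The tagged molecule, meanwhile, diffuses through cytoplasm crowded with yolk and competes with native γTub37C for partners. Because the spindle excludes yolk, even free protein can look somewhat brighter there. That could contribute substantially to a faint signal, so brightness alone cannot measure binding. It would not conceal strong polar foci, however. Competition would conceal them only if the fusion were selectively excluded from polar sites, and there is little reason to suspect this in a spindle that lacks centrosomes.

The supported conclusion is that γTub37C-GFP is distributed throughout the meiosis I spindle, broadly overlapping Ncd, with no detectable concentration into polar foci. This fits acentrosomal spindle organisation. The statement applies directly to the tagged protein at confocal resolution, and it neither excludes a small polar pool nor demonstrates binding to Ncd or active nucleation.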